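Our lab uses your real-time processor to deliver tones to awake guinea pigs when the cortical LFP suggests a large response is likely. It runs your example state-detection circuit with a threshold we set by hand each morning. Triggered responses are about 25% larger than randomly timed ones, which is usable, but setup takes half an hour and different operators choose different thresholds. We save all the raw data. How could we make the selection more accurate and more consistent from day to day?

Replace the hand threshold with a small regression fitted to your saved data, and trigger on a rolling percentile of its prediction.

1. Train on the randomly timed trials, since triggered ones are a biased sample.
2. Predict response amplitude by ridge regression from current voltage, slope, and log power in three or four bands over the preceding 500 ms. Cover up to at least 40 Hz and let the fit show which bands matter, since waking states can differ well above delta. Use the processor's causal filters and allow for its delay.
3. Test on held-out animals against your current circuit, at matched trigger rates.
4. Freeze the weights, and z-score features each morning from three minutes of automatic baseline.
5. Trigger on the top 10 to 20% of the last few minutes' predictions, with artifact rejection and a fixed minimum interval.

Keep 20% of tones randomly timed, with similar intervals, to track the gain. If the regression does no better, automating the percentile on your existing detector should still fix consistency.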